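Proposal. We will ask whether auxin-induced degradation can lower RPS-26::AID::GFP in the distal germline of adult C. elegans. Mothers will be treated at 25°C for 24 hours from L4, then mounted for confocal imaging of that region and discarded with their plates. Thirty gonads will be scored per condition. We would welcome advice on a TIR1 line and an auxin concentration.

Review. Maternal depletion invites a familiar objection, which is that acting on a parent may leave its offspring unchanged. That matters whenever the conclusion rests on the offspring. For lowering hatchling RPS-26, gld-1p fails even at 1 mM, for an unknown reason, and one must choose sun-1p before tuning the dose.

This proposal, however, ends with an image of the mother's distal gonad. Her hatchlings may well have normal levels, but that cannot alter what is measured there.

I recommend the ordinary choice of gld-1p::TIR1, which is expressed in the region of interest, with a standard 1 mM auxin. Make both loci homozygous, and compare background-subtracted distal fluorescence with that of untreated adults of the same strain. That comparison answers the question directly, with no need for a driver that reaches the embryo.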